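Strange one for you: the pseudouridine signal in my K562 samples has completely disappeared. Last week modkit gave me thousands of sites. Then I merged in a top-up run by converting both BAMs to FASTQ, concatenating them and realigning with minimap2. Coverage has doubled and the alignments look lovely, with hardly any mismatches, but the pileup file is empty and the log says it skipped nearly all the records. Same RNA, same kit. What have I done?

You almost certainly stripped the modification tags when you converted to FASTQ. Dorado stores its pseudouridine calls in the BAM's MM and ML tags, and samtools fastq drops them by default. The reads still align beautifully, but modkit finds nothing to count and skips them. Your calls should be safe in the original BAMs.

To confirm, run `samtools view merged.bam | head -100 | grep -c 'MM:Z:'`, then do the same on both originals. I expect zero for the merged file and close to 100 for the others.

If both originals are aligned to the same reference, just combine the sorted files with samtools merge and index the result. If they need aligning, dorado aligner accepts BAM and keeps the tags. To stay with minimap2, run this on each original before merging:

`samtools fastq -T MM,ML,MN run1.bam | minimap2 -ax splice -uf -k14 -y -Y genome.fa - | samtools sort -o run1.sorted.bam`

The -T option copies the tags into the FASTQ header, -y carries them into the alignment, and -Y prevents hard clipping, which would put them out of register with the sequence. For a transcriptome reference, replace `-ax splice -uf` with `-ax map-ont`.

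Before merging, check in the BAM headers that both runs used the same basecalling and modification models, because different versions can give different percentages. If the top-up has no tags or used another model, basecall it again from POD5 with last week's settings. The same applies if you've deleted the original BAMs, as the calls can't be recovered from your FASTQs.

Then rerun modkit pileup with last week's filter threshold set explicitly, since it otherwise estimates a new one from the data. Your well-covered sites should return at similar percentages, along with some new ones from the extra depth. The scarcity of mismatches is no cause for concern, as Dorado can call a base correctly as U and still flag it as modified.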